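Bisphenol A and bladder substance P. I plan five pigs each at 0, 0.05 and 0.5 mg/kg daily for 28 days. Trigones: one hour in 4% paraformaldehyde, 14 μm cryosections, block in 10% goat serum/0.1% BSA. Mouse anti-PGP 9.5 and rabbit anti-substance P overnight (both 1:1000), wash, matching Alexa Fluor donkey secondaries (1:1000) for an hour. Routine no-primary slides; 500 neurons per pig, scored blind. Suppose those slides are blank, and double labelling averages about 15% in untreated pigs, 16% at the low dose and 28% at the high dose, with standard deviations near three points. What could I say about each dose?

Could off-target binding explain this? Blank slides exclude appreciable secondary background. They don't test the primaries, but ordinary primary background would affect all groups, and producing this pattern would require a cross-reacting antigen induced in neurons only at the high dose. That is unlikely, and scoring is blind.

With five pigs per group, differences have a standard error near 1.9 points, giving 95% intervals of roughly ±4 points.

After 28 days, 0.5 mg/kg daily clearly increases the proportion of substance P-immunoreactive trigone neurons, by about 13 points, nearly doubling it. At 0.05 mg/kg there is no detectable change, although a rise of up to about five points remains possible.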